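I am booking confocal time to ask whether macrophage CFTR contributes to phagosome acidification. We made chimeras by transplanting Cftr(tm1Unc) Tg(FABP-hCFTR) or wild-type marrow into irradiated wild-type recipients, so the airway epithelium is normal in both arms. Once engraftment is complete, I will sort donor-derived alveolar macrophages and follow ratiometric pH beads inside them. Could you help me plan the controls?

The control that matters most is a donor whose macrophages really lack CFTR. Your graft brings the human rescue gene with it, and its intestinal promoter does not keep it silent in marrow-derived or alveolar macrophages. Matching pH curves could simply mean that both arms have the channel, however well you calibrate the beads.

1. Make new chimeras from Cftr-null donors free of the transgene, using their wild-type littermates for the comparison arm. F508del donors are an option if they are not gut-corrected, but they can retain RNA and protein, so their defect needs functional confirmation.
2. Split each sort between imaging and verification. After DNase treatment, assay RNA for the disrupted part of mouse Cftr and for human CFTR. Run a positive control for each species and reactions with no reverse transcriptase.
3. Look for protein using an antibody that sees both forms, with known transgene-free null cells as the negative.

If you image the existing chimeras, report their macrophages as probably expressing human CFTR. Whether it forms working channels there is unsettled, so base any claim about acidification on the verified grafts.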